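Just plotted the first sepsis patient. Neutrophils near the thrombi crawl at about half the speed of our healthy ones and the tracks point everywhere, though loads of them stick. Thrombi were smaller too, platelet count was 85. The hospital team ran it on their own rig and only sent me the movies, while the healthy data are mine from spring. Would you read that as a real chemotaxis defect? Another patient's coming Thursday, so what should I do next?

I wouldn't call it a chemotaxis defect yet. Sticky, slow neutrophils are plausible in sepsis, but this is one patient, and rig, operator and date all differ from your controls. A cooler stage alone could halve the speed. A platelet count of 85 could also explain the smaller thrombi, which may give a weaker signal to follow.

1. Before Thursday, ask whether whole blood kept flowing during filming. Rinsing or stopping flow makes even healthy neutrophils slow and directionless, probably because attractants from growing thrombi fade. Also get their sample temperature, channel dimensions, flow rate, anticoagulant and time from draw to run. Check pixel size and frame interval yourself, since either could produce a twofold error.
2. Reanalyse both sets at matching frame intervals, separating stationary cells from crawlers. Compare movement towards similarly sized thrombi, and confirm that your healthy cells actually show an upstream bias.
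3. On Thursday, run a healthy donor alongside the patient on the same rig at 37 °C, with identical handling and whole blood flowing at about 100 s⁻¹ throughout. This matters most. If nobody is available, get a control on their rig that week. Record blood counts and drugs, especially heparin, antiplatelets and steroids.
4. If blood allows, add equal counts of labelled patient and control neutrophils to separate aliquots of healthy whole blood, and track them as thrombi grow.

If the control is slow too, suspect the setup. If patient cells remain slow on healthy thrombi, a neutrophil motility defect becomes likely. Calling it chemotaxis would take several patients and a defined gradient, such as fMLP.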